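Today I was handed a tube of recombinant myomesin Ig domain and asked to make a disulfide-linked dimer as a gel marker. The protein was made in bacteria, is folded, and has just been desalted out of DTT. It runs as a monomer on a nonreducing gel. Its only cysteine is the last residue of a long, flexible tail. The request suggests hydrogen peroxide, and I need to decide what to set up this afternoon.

Can the oxidant reach the thiols? If I were joining two cysteines inside an Ig core, I would expect little from peroxide even after days, and I would include 1 mM CuCl₂. This cysteine dangles in solution, so plain peroxide should do, and copper would only invite damage. I will add peroxide, take timed samples, cap their free thiols with N-ethylmaleimide, and follow dimer formation on a nonreducing gel beside a reduced control. Then I will isolate the dimer by size exclusion, keeping TCEP away because it would split the link.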